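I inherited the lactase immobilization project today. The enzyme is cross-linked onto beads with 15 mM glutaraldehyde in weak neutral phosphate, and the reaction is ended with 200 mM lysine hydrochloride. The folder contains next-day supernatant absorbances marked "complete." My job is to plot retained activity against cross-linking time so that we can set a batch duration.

My time axis depends on how promptly that stop works, which next-day readings cannot tell me. Every mole of this lysine carries a mole of chloride, and extra salt may outweigh extra amine.

I'll track clear mixtures at 437 nm for thirty minutes, using 20, 50, 100, 150 and 200 mM. Another tube gets 50 mM plus 150 mM NaCl; slowing there implicates salt. Dividing by the common high-dose final absorbance gives apparent conversion. I'll adopt the earliest riser, verify it by direct aldehyde assay, and only then collect activities.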